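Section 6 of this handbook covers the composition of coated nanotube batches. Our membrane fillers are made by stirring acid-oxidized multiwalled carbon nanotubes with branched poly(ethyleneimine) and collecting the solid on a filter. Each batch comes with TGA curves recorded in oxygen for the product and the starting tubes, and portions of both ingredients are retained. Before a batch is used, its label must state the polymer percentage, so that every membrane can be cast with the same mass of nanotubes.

Base the label on nitrogen content. Coated tubes appear to burn with their polymer at temperatures where uncoated ones are stable, so TGA can read two to three times too high even after blank subtraction.

1. Wash the product well and dry it to constant mass. Free polymer and nitrogen-containing solvents raise the result, while water lowers it.
2. Submit the product, the starting tubes and the polymer for replicate CHN analysis. Use the retained polymer, because other salts or derivatives contain different proportions of nitrogen.
3. Calculate polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes), with each N in mass percent. This holds regardless of when the tubes burn, provided binding leaves the polymer's composition unchanged.
4. Confirm that the nitrogen gain clearly exceeds replicate scatter, since a smaller gain cannot support a loading.
5. Assign the remaining mass to nanotubes, and weigh out filler on that basis.
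6. File the TGA as qualitative evidence. Early burning is inferred from only a few materials, so never apply a fixed correction factor. Suspect it when the loss far exceeds the calculated polymer plus the blank's contribution.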